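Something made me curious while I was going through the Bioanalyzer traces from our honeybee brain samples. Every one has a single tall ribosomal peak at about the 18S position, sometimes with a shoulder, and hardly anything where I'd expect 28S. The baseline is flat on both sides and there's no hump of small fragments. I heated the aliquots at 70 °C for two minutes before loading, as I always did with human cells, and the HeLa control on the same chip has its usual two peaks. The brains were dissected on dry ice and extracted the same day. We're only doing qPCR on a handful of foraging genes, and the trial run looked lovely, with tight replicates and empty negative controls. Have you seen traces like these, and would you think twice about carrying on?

That's the classic trace for intact honeybee RNA, and I'd carry on. In bees and most other insects, the 28S rRNA is naturally cut near its middle, at a site called the hidden break. Base pairing holds the halves together until you heat them, and then they separate and run at almost the same position as 18S. Your two minutes at 70 °C explains both the tall peak and the shoulder. Human 28S lacks this break, so the HeLa control kept its two peaks.

Degradation would give you a raised baseline and a spread of smaller fragments, and you have neither. The break doesn't affect your mRNAs, so there's no need to re-extract or change the qPCR.

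If you'd like to see it for yourself, run heated and unheated aliquots of one sample side by side on your next chip. The 28S peak should reappear in the unheated one. You can skip the heating for bee samples from now on, or keep it and judge them by peak sharpness and baseline.

Just ignore the 28S/18S ratio and treat any RIN cautiously, since the software expects two peaks. If you ever send these for sequencing, tell the facility they're insect samples so that good RNA isn't rejected.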